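A virologist would naturally assume that an HIV integrase mutant which folds and catalyses normally, but cannot bind RNA, has one defect. The same residues also bind the host protein INI1, however, so faulty maturation shows only that this shared surface matters.

Cell biologists meet the problem in TDP43. Replacing every aromatic residue in its flexible segments abolishes droplets and harms RNA splicing, but removes two tryptophans that aid splicing independently. In both proteins, functions depend on common parts, and the one deliberately removed looks too important.

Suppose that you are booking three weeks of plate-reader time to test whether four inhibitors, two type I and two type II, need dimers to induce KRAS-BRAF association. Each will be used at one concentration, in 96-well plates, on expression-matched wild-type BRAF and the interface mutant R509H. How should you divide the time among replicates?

Replicates help only if the mutant isolates the function in question. Here the dimer is the intended loss, while the inhibitor, like INI1, is the overlooked partner, although it binds elsewhere. R509H weakens type I binding about four- to sevenfold and spares type II binding. Repetition could therefore lend precision to a false claim that only type I compounds need dimers. Schedule the work in this order.

1. Give the first week to measuring every compound's binding to both purified kinase domains by tracer displacement.
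2. Use each protein's own tracer Kd in Ki = IC50 / (1 + [tracer]/tracer Kd).
3. Run cellular dimerization and association curves, going higher where binding is weaker. Type II compounds can still dimerize R509H.
4. Replicate conditions that give comparable occupancy without mutant dimers. If there are none, record the question as open.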